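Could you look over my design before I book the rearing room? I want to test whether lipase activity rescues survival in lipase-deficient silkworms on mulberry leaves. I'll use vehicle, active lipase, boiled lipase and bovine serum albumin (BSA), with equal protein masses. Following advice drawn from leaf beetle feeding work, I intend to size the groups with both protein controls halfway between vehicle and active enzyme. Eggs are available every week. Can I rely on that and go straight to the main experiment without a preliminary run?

Keep the four groups, but pilot before fixing their size. Inactive protein does partly rescue pectinase-null Phaedon cochleariae neonates on Chinese cabbage. With your species, leaf and digestive defect, it could do more, less or nothing. Halfway is just a planning assumption for people who cannot pilot, and you have eggs every week.

1. Set up several trays on vehicle and several on BSA at the planned lipase mass. Use the larval age, wetting agent, feeding schedule and duration intended for the main run.

2. Record survival and leaf eaten per live larva. Totals per tray would confuse having more survivors with having hungrier ones. Protein might serve as food or stimulate feeding, and better survival at equal intake would favor the first.

3. Use the pilot to place the protein controls. If BSA improves survival, plan for a smaller gap between active and boiled lipase. Try values on either side of your estimate. Should the pilot fall through, do the same around the midpoint.

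4. Size for the smallest gap that matters to you. This is where a wrong guess costs most, because halving the gap roughly quadruples the animals. A conservative rule for 80% power at a two-sided 5% level is 4/d² per group, with d as a difference in proportions. That means about 100 larvae for 0.20 and 400 for 0.10, before allowing extra for shared trays.

5. Assay the boiled lipase to confirm that no activity remains. Leftover activity could pass for a protein benefit.

6. Run all four treatments at once, randomizing trays and keeping protein masses and wetting agent matched.

7. Estimate catalysis from active versus boiled lipase, and the general protein benefit from BSA versus vehicle. Active versus vehicle tells you only what the whole supplement does.

Use next week's eggs for the pilot, and book the room once it has given you your numbers.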